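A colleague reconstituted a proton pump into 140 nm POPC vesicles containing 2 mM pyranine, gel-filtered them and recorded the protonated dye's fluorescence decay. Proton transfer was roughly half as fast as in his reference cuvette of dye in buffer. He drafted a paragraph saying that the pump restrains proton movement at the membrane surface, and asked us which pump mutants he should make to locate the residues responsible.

His reference dye is free, whereas his sample's dye is enclosed. Encapsulation alone can lower the rate from about 9 to about 5 ns⁻¹, probably through membrane interaction, which could explain his whole effect. That estimate is tentative, so before making mutants he should measure protein-free vesicles with matching lipid, loading, buffer and pH. Both preparations need fresh filtration, because external dye conceals the slowdown. He should fit their initial decays with the instrument response, floating the rate from 5 ns⁻¹, and credit the pump only with any difference. His surface claim requires a lipid-tethered probe.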